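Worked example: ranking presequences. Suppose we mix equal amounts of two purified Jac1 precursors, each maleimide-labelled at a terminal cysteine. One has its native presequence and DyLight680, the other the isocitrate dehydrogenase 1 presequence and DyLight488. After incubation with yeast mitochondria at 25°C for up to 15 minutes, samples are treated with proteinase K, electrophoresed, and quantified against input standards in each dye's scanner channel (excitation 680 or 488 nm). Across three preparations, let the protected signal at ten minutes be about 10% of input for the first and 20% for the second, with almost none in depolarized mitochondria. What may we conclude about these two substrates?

Let's first check that each signal belongs to the right protein. The excitation wavelengths are nearly 200 nm apart, and the emissions are similarly separated. To create a twofold difference, bleed-through would have to rival the true signal, whereas with ordinary filters it should be negligible. Reading each dye against its own input standard also cancels differences in brightness and detector gain.

Next, does protection mean import? Protease-resistant material stuck outside would also appear with depolarized mitochondria, and we see almost none. Both precursors share a tube, so they meet the same membrane potential and protease treatment.

We did change the dye along with the presequence. However, each dye is only about 1 kDa on a roughly 20 kDa protein, and the presequence governs recognition and entry, so a twofold effect from the dye alone is the less likely explanation.

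We may conclude that both substrates undergo potential-dependent import, and that the Idh1-presequence construct delivers about twice as much protected protein by ten minutes under these conditions. A more effective presequence is the likeliest reason. A dye swap would confirm that attribution, and the early slopes would tell us whether the initial rates also differ twofold.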